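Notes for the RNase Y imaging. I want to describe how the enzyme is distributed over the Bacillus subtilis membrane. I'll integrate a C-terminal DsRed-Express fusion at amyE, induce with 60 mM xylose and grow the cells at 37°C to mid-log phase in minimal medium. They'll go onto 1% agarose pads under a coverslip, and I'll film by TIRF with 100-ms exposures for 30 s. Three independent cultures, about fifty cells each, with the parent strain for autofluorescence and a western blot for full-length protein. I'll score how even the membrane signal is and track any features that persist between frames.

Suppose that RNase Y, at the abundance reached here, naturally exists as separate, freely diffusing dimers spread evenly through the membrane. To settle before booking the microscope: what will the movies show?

Freely diffusing dimers would give you a fairly even, flickering membrane signal at 100 ms, but that assumes the tag leaves them separate. DsRed-Express is an obligate tetramer. Each tagged RNase Y dimer carries two DsRed subunits, and each DsRed tetramer can join up to four dimers, so the fusion can cross-link into larger networks. Confinement to the membrane raises the local concentration and favours this further.

Untagged RNase Y from the native locus could cap those networks by forming mixed dimers. It would need to be in considerable excess to keep them small, however, which is unlikely with strong xylose induction. Even then, the tag would still tetramerise. Neither control would expose the problem, because the parent strain only measures autofluorescence and clustered protein still runs full length on a denaturing blot.

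Your movies will most likely show bright, uneven puncta or patches that persist between frames and move slowly or stall, over a weaker diffuse background. These would be made by the tag, despite the enzyme's naturally even distribution. Before booking, rebuild the fusion with a monomeric label such as monomeric superfolder GFP or mNeonGreen, ideally at the native locus, and check that it supports normal growth. Under your assumption, that version should look largely even, without persistent bright foci.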